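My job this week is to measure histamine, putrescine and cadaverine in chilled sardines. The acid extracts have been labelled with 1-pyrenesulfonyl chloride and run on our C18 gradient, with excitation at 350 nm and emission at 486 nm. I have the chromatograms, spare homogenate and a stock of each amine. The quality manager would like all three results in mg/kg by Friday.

Histamine fully labelled with this reagent can give three widely separated peaks, all with the same doubly labelled mass and excimer emission, while putrescine and cadaverine give one each. I should therefore expect five peaks. Picking one per amine would discard histamine signal and bias the result whenever that peak's share changed.

The pattern rests on limited evidence, so I will first run each amine alone against a reagent blank and search the whole gradient. A histamine peak must grow with concentration and emit near 486 nm. Two probably come before putrescine, where I could mistake them for impurities. If the mass spectrometer is free, I will check each for m/z 640.

The last one worries me most because it follows cadaverine closely and could inflate that result. I will adjust the gradient until their resolution reaches 1.5, rerun the extracts, and sum every confirmed histamine area in standards and samples.

Fish matrix can lower the response severalfold, so I will compare spiked and pure calibration slopes. If they differ, I will use standard addition before extraction, dividing intercept by slope. Independent spikes will check recovery.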